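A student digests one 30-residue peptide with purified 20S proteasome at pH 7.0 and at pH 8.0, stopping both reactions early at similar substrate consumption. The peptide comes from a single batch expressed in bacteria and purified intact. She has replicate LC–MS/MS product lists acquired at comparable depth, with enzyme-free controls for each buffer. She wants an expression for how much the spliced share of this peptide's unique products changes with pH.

Divide unique spliced products, s, by all unique products, n, after subtracting controls. Each distinct sequence counts once, so the change is s₈/n₈ − s₇/n₇, with uncertainty from replicates.

Separating terminal products (about half spliced) from internal ones (roughly 13%) matters when lengths differ, because shorter substrates then inflate the share. Chemically synthesized substrates also need faulty-precursor screening and confirmation by independent synthesis, because digested impurities escape controls. Here both reactions use the same recombinant peptide, so neither length nor synthesis errors can explain a difference. The ordinary subtraction stands.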